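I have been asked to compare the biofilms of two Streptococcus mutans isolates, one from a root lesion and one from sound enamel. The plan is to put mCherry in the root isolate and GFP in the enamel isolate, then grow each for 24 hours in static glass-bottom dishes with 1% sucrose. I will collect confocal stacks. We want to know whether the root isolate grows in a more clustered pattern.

If I see red clusters, what could I conclude? Very little, since isolate and construct change together. Under these conditions, a single S. mutans isolate can make a lawn with a GFP construct and aggregates with an mCherry one. The protein might be responsible, but so might the plasmid, marker, selection or a mutation.

I therefore need the unlabeled parents on the microscope first. I'll grow each beside its labeled version in antibiotic-free biofilm medium, in three independent cultures, adding a labeled set with antibiotic if the real experiment uses it. I'll image at least five sites per sample by brightfield, so that parent and derivative are seen in the same way. I must also confirm fluorescence, as losing the plasmid could hide an effect.

A strain stays if it matches its parent within replicate variation. If it consistently differs, I'll try the other reporter and check again, moving to a fresh transformant or another vector if both fail. These isolates grow in separate dishes, so both could be green. I'll book the main confocal session once each has a passing strain.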